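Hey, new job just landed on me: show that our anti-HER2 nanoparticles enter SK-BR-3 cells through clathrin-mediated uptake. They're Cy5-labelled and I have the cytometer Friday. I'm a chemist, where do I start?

Start by measuring whether uptake falls when you block clathrin, using fluorescent transferrin, a known clathrin cargo, to prove the block worked. Ask a cell culture colleague today for SK-BR-3 cells, since they grow slowly, and find Alexa Fluor 488 transferrin, chlorpromazine, dynasore and DAPI.

On Wednesday, seed about 100,000 cells per well in 24-well plates. Plan triplicates for vehicle, chlorpromazine (10 µg/mL), dynasore (80 µM), an ice-cold control that allows binding without uptake, and competition with excess free anti-HER2 antibody (about 50 µg/mL). Include unstained cells and, if available, untargeted particles.

On Friday, pretreat for 30 minutes in serum-free medium, because serum soaks up dynasore. Add particles for one hour at 37°C with the inhibitors still present, keeping the cold control on its own plate. Use the lowest dose that gives a clear signal, or try three doses if you don't know it. Give parallel wells 25 µg/mL transferrin for the last ten minutes.

The main trap is that the cytometer counts surface-bound and internalised Cy5 alike. Wash twice for two minutes in cold 0.2 M glycine, 150 mM NaCl, pH 2.5 to 3, rinse with PBS, trypsinise, and resuspend cold with DAPI. Record median Cy5 for 10,000 single, DAPI-negative cells. If the cold control stays bright, stripping failed, so stain intact cells with a secondary antibody against your anti-HER2 to measure what remains outside.

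If both transferrin and particle uptake fall in healthy cells, that supports clathrin involvement. If only transferrin falls, suspect another route and try 50 µM EIPA for macropinocytosis, particularly with particles above about 200 nm. If transferrin doesn't fall, the block failed. HER2 internalises slowly in these cells, so a weak signal may need two to four hours.

Both drugs have off-target effects, so confirm with clathrin heavy chain or AP-2 siRNA before publishing. Before Friday, run DLS on the particles in your assay medium, since aggregation can change the entry route.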